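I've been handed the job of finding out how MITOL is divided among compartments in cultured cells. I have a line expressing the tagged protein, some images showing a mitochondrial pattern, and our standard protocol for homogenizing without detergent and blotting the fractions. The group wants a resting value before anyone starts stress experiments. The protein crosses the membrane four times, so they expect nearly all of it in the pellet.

A fraction records where a protein ended up after handling, and a substantial part of tagged MITOL can end up soluble despite starting on mitochondria. I therefore can't promise 90% in the pellet, or any fixed recovery, even if TOM20 pellets perfectly.

Extraction by p97 might continue once the cells are open. I'll supplement the ice-cold lysis buffer with 10 µM NMS-873 to inhibit it, leaving the cultures undosed to preserve real relocation. Because the compound hasn't been shown to help independently of the spin scheme, I also need a matched vehicle preparation.

I'll quickly remove nuclei, take a 3,000 × g pellet and then a 100,000 × g pellet, and keep the last supernatant. I'll blot these and the input at equal cell equivalents for MITOL, TOM20, PMP70 and LDH. My measure of release is that supernatant divided by all three fractions, whose sum must agree with the input.

Less release with inhibitor would suggest a handling artifact. No difference would send me to a titration and a standing-time test. Either way, I'll check my conclusion against intact cells.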